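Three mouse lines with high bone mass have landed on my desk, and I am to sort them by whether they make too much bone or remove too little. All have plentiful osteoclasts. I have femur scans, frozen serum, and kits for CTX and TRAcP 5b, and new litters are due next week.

The kits are tempting, but they can't sort these lines. Nearly inactive osteoclasts can coexist with CTX at two or three times normal. TRAcP 5b is a doubtful denominator, since whatever blocks resorption may block its secretion. Evidence for that ratio is thin, though I can check it against my cultures.

So all three lines get a direct resorption assay, however their serum looks. Wherever the scans show bone filling the marrow, I'll use spleen for both mutants and controls. I need about six mice per genotype, taken early because severe mutants may die by three to four weeks.

I'll differentiate precursors on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL, collect medium for CTX, strip the cells, and measure pits. Parallel TRAP-stained wells will give me resorption per osteoclast for each mouse.

Beforehand, I'll set a margin from wild-type variability. A mutant/wild-type confidence interval below it means defective resorption, and one crossing it means more mice. One above it shows intrinsically functional cells, but I'd still need calcein labeling before blaming formation.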